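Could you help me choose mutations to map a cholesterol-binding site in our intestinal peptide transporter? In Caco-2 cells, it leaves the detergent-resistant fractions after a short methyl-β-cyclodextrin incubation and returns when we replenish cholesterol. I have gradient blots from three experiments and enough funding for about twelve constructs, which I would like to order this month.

Mild cyclodextrin can displace proteins while lowering phosphatidylcholine and sphingolipids, with bulk cholesterol apparently unchanged, and cholesterol loading can still rescue. Your mutants could therefore target the wrong lipid. Findings vary between labs, so check before ordering. Measure all three classes per milligram of membrane protein in vehicle, treated, replenished and time-matched recovery cells, calculating losses as 1 − treated/vehicle. Pursue cholesterol if it alone falls and replenishment restores baseline. Otherwise, first test whether reducing its synthesis moves the transporter. Even then, dependence would not prove direct binding.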